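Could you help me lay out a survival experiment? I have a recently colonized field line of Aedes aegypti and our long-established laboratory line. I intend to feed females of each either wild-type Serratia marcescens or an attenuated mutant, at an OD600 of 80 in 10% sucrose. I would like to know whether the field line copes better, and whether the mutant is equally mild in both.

A quick run with one feeder per cup would credit the bacteria and mosquitoes with numbers that partly reflect the drinking arrangements. At this density, Aedes aegypti females survive longer when given water on the side. The benefit is a matter of days with a virulent wild type, yet approaches a fortnight with one attenuated mutant, so how mild a mutant looks depends on the cup. Whether your two mosquito lines benefit equally is something you will have to measure.

Cross both lines with three meals: wild type, mutant and sterile sucrose. Run all six combinations with and without a water source, in replicate cups, making twelve groups. Take females aged 5 to 7 days, withhold sugar and water for 24 hours, and offer the meals on days 0 and 2.

Resist saving mosquitoes by giving everyone water, since that could make the mutant seem harmless prematurely. Calculate the line and strain differences within each condition and publish both sets. Describe the field line as hardier across setups only if it leads in both.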